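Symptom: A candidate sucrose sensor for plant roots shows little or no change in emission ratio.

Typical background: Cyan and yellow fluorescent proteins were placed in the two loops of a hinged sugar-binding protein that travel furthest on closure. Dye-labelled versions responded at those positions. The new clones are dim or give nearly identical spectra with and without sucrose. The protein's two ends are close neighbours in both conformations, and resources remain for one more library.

Discarding the binder as unresponsive would be premature, and so would searching for loops that move even further. A site that accepts a dye may not accept an entire protein, and two insertions can hinder folding or closure.

The unused ends are the better next attempt. Transfer efficiency follows E = 1/[1 + (r/R0)^6], with R0^6 proportional to an orientation factor that runs from 0 to 4. Closely tethered fluorophores can thus signal by rotating, even when their separation r barely changes. These explanations remain unproven and the architectures have seldom been compared directly, so let the screen decide.

1. Restore the uninterrupted binder. Attach the donor to one terminus and the acceptor to the other, using short linkers and swappable cassettes.
2. Assemble every pairing of native and circularly permuted fluorophores, for example five by five. This is the key step, because permutation changes the attachment angle and good pairings are hard to predict. One silent pair does not rule out the termini.
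3. Collect complete spectra with low and saturating sucrose.
4. Retain clones in which one peak reproducibly rises as the other falls. Either direction is acceptable. Discard those that merely brighten or dim.
5. Try three, five and seven residues in each linker independently, giving nine combinations per hit. Rigid polyproline is a lower priority.
6. Verify that donor lifetime shifts reversibly, and calculate E = 1 − τ(sensor)/τ(donor alone).
7. Titrate purified protein with sucrose, competing sugars and mixtures, since fusion may change its preferences.
8. Calibrate again in the intended root compartment, where affinity and response size may differ.

If the ends prove essential for function, or no pairing responds, move to other exposed loops distant from the pocket.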